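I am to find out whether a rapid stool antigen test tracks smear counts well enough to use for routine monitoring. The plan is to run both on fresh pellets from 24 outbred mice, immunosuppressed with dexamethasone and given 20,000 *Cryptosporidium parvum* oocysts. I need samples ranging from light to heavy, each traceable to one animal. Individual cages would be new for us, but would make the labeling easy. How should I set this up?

Easy labeling would cost me the heavy samples. These mice shed less often and far less when kept alone: I should expect a third or more to be smear-negative, with counts down several-fold or worse. With most readings near zero, I could hardly tell whether the two tests track each other.

Six cages of four suit the purpose better. Nearly all grouped mice shed, and cagemates still differ widely, which gives me a useful spread. For traceability I'll mark each mouse and take pellets straight from it on several days, splitting each sample between the tests. The smear reader won't see the antigen results.

I mustn't then treat every pellet as independent. I'll keep the paired readings and fit a model with random effects for cage and for mouse within cage. As a rough planning guide, 24 mice in fours are worth 24/(1 + 3ρ) independent animals, where ρ is the within-cage correlation estimated from grouped infected mice.

Transmission between cagemates doesn't spoil a comparison made on the same sample. I'll house in fours and add whole cages if I need more precision.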